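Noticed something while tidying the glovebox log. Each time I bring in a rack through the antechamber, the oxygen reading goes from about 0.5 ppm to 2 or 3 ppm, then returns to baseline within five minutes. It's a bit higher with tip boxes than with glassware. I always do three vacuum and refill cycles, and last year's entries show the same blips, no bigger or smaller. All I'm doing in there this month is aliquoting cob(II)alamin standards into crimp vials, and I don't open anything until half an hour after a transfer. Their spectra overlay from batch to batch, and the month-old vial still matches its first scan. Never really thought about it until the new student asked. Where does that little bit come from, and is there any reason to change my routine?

That little bit is ordinary carryover from the transfer, and there's no reason to change your routine. A rise to 2 or 3 ppm that clears in five minutes, and looks just as it did last year, is what a healthy box does.

Three vacuum and refill cycles remove nearly all the air in the antechamber, but a trace always remains, and some more is held in crevices and on whatever you bring in. It takes very little to register: in a box of around 800 litres, a 2 ppm rise is under 2 mL of oxygen. When you open the inner door, that mixes into the atmosphere, the sensor sees it, and circulation through the catalyst takes it out again.

Tip boxes give a bigger blip because they have lots of small, sheltered air spaces, and because oxygen dissolves in the plastic and comes out more slowly than a few pump cycles allow for. Glass only carries what is on its surface or trapped inside the vessel.

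Your half-hour wait is about six times the recovery time, so the box is long back at baseline before you open anything. The standards themselves are the best evidence. Cob(II)alamin exposed to enough oxygen turns into cob(III)alamin, with the band near 475 nm falling and one near 351 nm growing, so overlaying batches and an unchanged month-old vial show that your handling and crimp seals are both doing their job.

For the new student, I'd explain that every transfer brings in a trace of air and that what matters is how promptly the reading comes back down. Your log makes a handy illustration of what normal looks like for this box, so they would recognise a creeping baseline or slower recovery if it ever happened. You could let them watch the display during your next transfer, then carry on aliquoting as usual.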